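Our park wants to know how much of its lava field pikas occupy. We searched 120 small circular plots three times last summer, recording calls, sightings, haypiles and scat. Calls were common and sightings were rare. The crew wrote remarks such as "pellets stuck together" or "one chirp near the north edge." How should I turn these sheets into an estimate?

Use those remarks to classify each detection. Fresh pellets stuck together by mucus and confident sightings are unambiguous. Loose fresh pellets alone, lone haypiles and calls are ambiguous. That chirp could have come from outside, so accepting everything would probably exaggerate occupancy.

Fit an occupancy model in which each sign s appears with its own probability p_s where pikas live and f_s where they don't. Fix f at zero for unambiguous detections only. These establish some plots as occupied, allowing the model to tell true rates from false ones. Keep all the fresh scat records, since scat supplies both classes.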